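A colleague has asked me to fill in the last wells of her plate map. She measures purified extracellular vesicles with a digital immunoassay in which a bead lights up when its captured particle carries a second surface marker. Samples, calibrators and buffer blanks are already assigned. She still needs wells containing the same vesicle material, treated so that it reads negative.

The usual move is detergent lysis, but Tween-20 at up to 15% can raise this signal as much as about threefold, probably by making more pieces with both markers. I'll use 20 minutes of cooled sonication instead, adding no detergent. With equal inputs, (treated − blank)/(untreated − blank) should come out close to zero. Since that timing isn't widely verified, I'll first run matched aliquots for 0, 5, 10, 20 and 30 minutes, then give her the shortest treatment after which the reading stays near background.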